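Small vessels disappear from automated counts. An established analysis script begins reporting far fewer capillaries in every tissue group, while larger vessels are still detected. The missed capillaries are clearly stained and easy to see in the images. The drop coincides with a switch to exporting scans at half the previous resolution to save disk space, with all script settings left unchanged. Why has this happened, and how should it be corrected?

The script's minimum object size is almost certainly set in pixels. Halving the resolution in each dimension leaves every vessel with a quarter of its former pixel area, so capillaries fall below the cutoff and are discarded as debris, while larger vessels still pass.

The safest correction is to export the affected scans again at the original resolution and rerun them, which keeps the counts comparable with earlier data. To confirm the cause first, run one slide at both resolutions, then repeat the smaller version with the area cutoff divided by four. Most of the missing capillaries should return.

If you need the smaller files, divide all pixel area settings by four and all pixel lengths, including blur and morphological filter radii, by two. If the settings are already in micrometers, check that the script is reading the new pixel size. Any remaining losses probably come from thin walls being averaged with the background, so the stain threshold may also need adjusting. Validate against manual counts in a few fields from each group, and process the whole study at one resolution.

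To prevent a repeat, define sizes in physical units and have the script stop if the calibration is missing or unexpected. Reading the original scanner files directly with QuPath or OpenSlide also avoids storing exports at all.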